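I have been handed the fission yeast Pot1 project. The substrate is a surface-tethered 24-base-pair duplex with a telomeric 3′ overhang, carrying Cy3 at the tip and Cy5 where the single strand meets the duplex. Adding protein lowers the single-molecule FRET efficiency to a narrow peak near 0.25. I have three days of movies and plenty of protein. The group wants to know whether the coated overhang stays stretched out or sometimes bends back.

I should compare three acceptor positions before calling this overhang extended. The donor stays at the tip, and the acceptor goes at the junction, about four base pairs inside, or about eight inside, with all other conditions identical.

My present pair could miss a tip that lands elsewhere on the duplex. Efficiency follows E = 1/[1 + (r/R0)^6], with r the dye separation and R0 the Förster radius. If R0 is 5.4 nm, just 2 nm separates 0.4 from 0.9. Moving the acceptor four or five base pairs carries it about 1.5 nm along the helix and almost to the other face, enough to turn a small wobble into an obvious spike. Deeper may not be better, so I need all three.

For each construct, I will first record bare DNA and the bound baseline, since both depend on placement. Then I will read hundreds of individual traces taken with frames of 100 ms or shorter. Subsecond visits in a minority of molecules would vanish in a pooled histogram.

I will report the fraction of traces that are dynamic and compare their FRET distributions across positions. The widest reproducible range picks my construct for kinetics, and the highest FRET suggests where the tip comes closest. That location will be rough, because dye orientation and surroundings also change.

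Any spikes could instead come from protein leaving and rebinding. They should therefore persist after washout and be independent of protein concentration, and binding should withstand competitor DNA. Values above those of folded bare DNA would argue against simple refolding, and labeled protein would give another check.

The evidence for this approach comes from one system in vitro, and my overhang may really be quiet. For now, I can write only that I detected no close approach between these two sites at my time resolution. Looping toward other sites remains possible.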